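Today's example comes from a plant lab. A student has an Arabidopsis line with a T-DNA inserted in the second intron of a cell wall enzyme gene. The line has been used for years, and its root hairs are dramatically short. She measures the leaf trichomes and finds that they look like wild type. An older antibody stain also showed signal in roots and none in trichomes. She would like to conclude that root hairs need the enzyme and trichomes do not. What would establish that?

She needs a plant that cannot make the enzyme at all. Notice that her insertion leaves every coding exon in place. If some transcripts splice out the intron with the T-DNA inside it, they will make normal protein. That trickle might be too little for a root hair and plenty for a trichome, so a shared requirement would look selective. Neither the dramatic roots nor the popularity of the line rules this out.

First, she should make a heritable deletion, using two CRISPR guides to remove the coding region or an essential early part of it, and sequence the junction.

Second, she should backcross to the parental accession and keep carriers that have lost Cas9.

Third, she should self the heterozygotes. With normal transmission and survival, a quarter of the seedlings will be homozygous mutant and a quarter wild type, so forty give about a 90% chance of at least six of each.

Fourth, she should confirm protein loss on a western blot with a validated antibody.

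Fifth, and this matters most, she should grow deletion, insertion and wild-type plants together and measure both cell types at the same age. Heterozygotes form their own group, since one copy may be insufficient. If trichomes fail only in the deletion, the insertion was probably supplying some function. That remains an inference until she assays it for correctly spliced transcript and full-length protein. If the alleles match throughout, she can keep using the insertion.

Sixth, she should revisit that stain, because antibodies can miss scarce, transient or localized protein. She can tag the endogenous gene and image whole trichomes throughout their development.

Until then, her sentence is "No trichome defect was detected with this allele." Measuring more leaves from the same line will only shrink the error bars around an answer she cannot interpret.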